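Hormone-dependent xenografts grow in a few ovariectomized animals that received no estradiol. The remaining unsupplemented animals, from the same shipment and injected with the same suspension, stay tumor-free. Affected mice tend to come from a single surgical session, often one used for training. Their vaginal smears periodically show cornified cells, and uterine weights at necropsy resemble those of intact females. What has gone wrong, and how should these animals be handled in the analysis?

These mice almost certainly have ovarian remnants. Tissue left at surgery can revascularize and resume cycling, supplying enough estrogen to support the graft. Periodic cornification and clustering by surgical session argue against dietary or stray estradiol, while hormone-independent growth would not explain the uterine weights.

1. Confirm the cause by examining the ovarian pedicles, adjacent fat and uterine horn tips histologically for follicles or corpora lutea. Small remnants are easily missed, so a negative search does not overrule the smears.
2. Assess every animal, including tumor-free ones, using the same criteria and blinded to tumor outcome. Supplemented mice need histology because estradiol itself cornifies the vagina and enlarges the uterus.
3. Exclude mice with evidence of ovarian function from the estrogen-deprived comparison, never on tumor growth alone. Describe them separately rather than reassigning them as intact controls.
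4. Report the numbers, state that the exclusions were post hoc, and show results with and without them. If you cannot classify individuals, repeat the analysis without that entire session.

Next time, remove the ovary, bursa, oviduct and horn tip together, have trainees' excised tissue checked, and randomize across surgical sessions. Two to three weeks after surgery, take daily smears for seven to ten days and enroll only mice with consistently leukocyte-dominated smears.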